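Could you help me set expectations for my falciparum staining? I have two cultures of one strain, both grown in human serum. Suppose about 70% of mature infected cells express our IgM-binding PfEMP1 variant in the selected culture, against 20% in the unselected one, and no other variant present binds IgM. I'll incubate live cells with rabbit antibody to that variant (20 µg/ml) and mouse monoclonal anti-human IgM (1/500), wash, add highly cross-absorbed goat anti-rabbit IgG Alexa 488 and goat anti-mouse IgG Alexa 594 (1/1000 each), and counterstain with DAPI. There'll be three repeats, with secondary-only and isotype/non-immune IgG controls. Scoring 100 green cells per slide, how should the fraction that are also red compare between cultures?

The key is your denominator. By scoring only green cells, you are asking whether a cell that expresses the variant also carries IgM. Both cultures have been grown in human serum, so a variant-expressing cell has had the same chance to pick up IgM in either one. Selection changes how common those cells are, but shouldn't change their binding.

I did consider whether a secondary could recognise the wrong primary, since anti-mouse binding to rabbit IgG would turn green cells red regardless of IgM. To mislead you, though, that would have to give a convincing red rim on a large share of cells. With highly cross-absorbed secondaries at 1/1000, any residual signal should be far fainter, and as both are goat antibodies they shouldn't recognise each other. Your mouse isotype control tests this directly if you run it with the specific rabbit antibody and both secondaries.

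The other possibility is that the rabbit antibody and IgM interfere with each other on PfEMP1. However, the multivalent IgM is already bound before staining, and a polyclonal antibody generally has several sites available on such a large protein. It would take near-complete displacement to turn a red cell negative. Some dimming is more plausible, and it would affect both cultures alike.

You should expect the red fraction among green cells to be high and about the same in both cultures, roughly 90% or more if staining is good, with a few weakly expressing cells falling below the red threshold. The 70% versus 20% difference will show up in the proportion of all mature infected cells that are green, so you'll need to look through about 140 in the selected culture and 500 in the unselected one to find your 100. Infected cells that aren't green should be essentially red-negative in both.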